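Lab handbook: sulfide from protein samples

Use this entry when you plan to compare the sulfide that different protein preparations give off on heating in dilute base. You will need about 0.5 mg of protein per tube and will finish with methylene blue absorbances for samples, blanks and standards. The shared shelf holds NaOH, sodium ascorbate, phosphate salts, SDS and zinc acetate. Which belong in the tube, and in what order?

Heat and alkali together already release sulfide from cysteine-containing proteins, so this job needs no reductant.

1. **Leave ascorbate on the shelf.** At 0.45 M it sharply cuts recovery from albumin in 0.2 M NaOH at 80 °C. Whether it lowers pH enough to hinder release or disrupts recovery is unresolved. Treat the loss as a possibility with other proteins.
2. **Mix 50 µL of sample with 100 µL of 0.4 M trisodium phosphate.** For albumin, phosphate roughly matches the NaOH yield with tighter replicates.
3. **Add 50 µL of 0.5 M SDS.** It is meant to keep protein dissolved, although a better result is unproven.
4. **Add 15 µL of 10% zinc acetate before any heating.** Added afterwards, it leaves only about a fifth of the signal.
5. **Hold capped tubes at 95 °C for 45 minutes.** Zinc traps sulfide as it forms.
6. **Collect and wash the precipitate, then develop methylene blue.** Washing removes soluble interferents.
7. **Record the value as alkali-labile sulfur.** Ordinary disulfides may contribute, so do not label it polysulfide.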